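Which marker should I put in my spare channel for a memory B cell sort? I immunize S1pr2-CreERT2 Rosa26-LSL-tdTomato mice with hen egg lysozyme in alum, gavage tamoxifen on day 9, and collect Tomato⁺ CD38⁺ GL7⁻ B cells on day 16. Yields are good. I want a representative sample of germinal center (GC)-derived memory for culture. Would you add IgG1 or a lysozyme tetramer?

Neither will give you that sample. Your driver also switches on in activated B cells that skip the GC, and their descendants may fill half your tube. This continues throughout the response, so a later gavage won't fix it. IgG1 selection misses the half or so of GC-derived memory that stays unswitched, and tetramer binding can be commoner among GC-independent cells.

Use the channel to read division history. You'll need Vav-tTA and Col1a1-tetO-H2B-mCherry, with Rosa26-LSL-ZsGreen replacing Tomato because the red signals overlap.

Keep your current dates, but give 2 mg doxycycline intraperitoneally on day 6, then 1 g/L in water with 5% sucrose through day 12. Each division now halves mCherry. Within green memory, collect the mCherry-low cells, taking each mouse's GC cells as your low reference and follicular cells as your high one.

These will be mostly GC-derived, although heavy extrafollicular proliferation blurs the split. Not every lab gets the same result, so check that your high fraction is almost wholly unswitched and your low fraction more mutated. If breeding is impossible, sort Tomato⁺ IgM⁻ IgD⁻ memory and make claims only about switched cells.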